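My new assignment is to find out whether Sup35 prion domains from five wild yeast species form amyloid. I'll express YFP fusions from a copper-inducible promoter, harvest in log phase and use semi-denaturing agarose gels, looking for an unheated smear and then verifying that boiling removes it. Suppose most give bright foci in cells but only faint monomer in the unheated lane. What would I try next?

Before changing the biology, I should notice that candidates leave my workflow at their first departure from the standard picture. If real positives vary in that respect, I'll lose the same kind every time, however often I repeat the work. It reminds me of antibodies against the Akt phosphorylation motif, which also recognize partial matches. Anyone considering only complete motifs overlooks sites that are really there on the blot.

For me, the complete motif is gel entry without heat followed by collapse with it. I could dismiss those foci as condensates when they are especially resistant amyloid.

At least one divergent Sup35 forms amyloid that partly withstands boiling, and its isolated prion domain smears only after boiling. Probably the assemblies are too large to migrate until heated, though that is unproven.

So I'd run all five as pairs, including the apparent negatives: 1% SDS, 50 mM DTT, and 7 minutes either on the bench or in boiling water. I'd blot the wells and require a heat-sensitive amyloid control to collapse. A polymer smear in either lane would be evidence of amyloid, to be backed by thioflavin T staining. Only monomer alone in both would go down as none detected.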